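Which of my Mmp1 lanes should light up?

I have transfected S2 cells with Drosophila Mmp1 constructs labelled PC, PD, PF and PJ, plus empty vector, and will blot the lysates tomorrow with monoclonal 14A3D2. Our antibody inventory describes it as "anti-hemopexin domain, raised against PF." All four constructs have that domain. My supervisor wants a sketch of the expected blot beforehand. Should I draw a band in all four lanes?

Translate your four inserts and align them against the entire immunogen before drawing anything. The description "anti-hemopexin" predicts too many bands here, because the immunogen continues into the alternatively spliced tail. Reading "raised against PF" as PF-specific predicts too few.

First, merge identical proteins. PD, PF and PG are one protein under three names, so your PD and PF lanes are equivalent.

Next, mark which parts of the immunogen the others contain. PC shares the hemopexin domain and about 30 further residues with PF. PJ has the domain but lacks that stretch. Alignment alone would leave both as possible positives, but 14A3D2 detects PC and misses PJ, which points to an epitope just beyond the domain.

Draw construct-derived bands for PC, PD and PF, and none for PJ. Use the empty-vector lane to judge endogenous Mmp1.

To distinguish an unrecognized PJ from a failed transfection, tag it and co-stain with rabbit anti-tag in a second fluorescence channel. The epitope position remains an inference until confirmed by deletion or peptide competition.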